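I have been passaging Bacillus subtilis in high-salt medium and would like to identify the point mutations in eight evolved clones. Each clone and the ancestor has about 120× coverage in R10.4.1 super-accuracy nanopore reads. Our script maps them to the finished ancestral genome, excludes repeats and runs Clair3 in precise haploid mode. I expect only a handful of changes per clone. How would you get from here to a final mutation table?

Add PACU as an independent caller. Your Clair3 mode can mistake genuine SNPs for heterozygous calls and delete them, leaving no site to recheck. Keeping all heterozygous calls makes accuracy worse.

Combine both callers' filtered positions, then tally bases in every clone and the ancestor, recording N unless both strands clearly agree. Unmask repeats wherever mapping is unique and depth is normal. Mapping remains the default, with polished assemblies for doubtful cases. Evidence for this loss comes from Enterobacterales, so check both approaches against Illumina on a few clones.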